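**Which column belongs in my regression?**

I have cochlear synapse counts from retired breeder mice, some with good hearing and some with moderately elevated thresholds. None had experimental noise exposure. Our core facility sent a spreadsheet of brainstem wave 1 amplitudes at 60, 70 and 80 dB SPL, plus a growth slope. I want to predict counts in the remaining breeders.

Those columns arise because the rig steps through tone levels while recording the auditory nerve's synchronized firing, which shrinks as synapses disappear. Start with the 60 dB column, check that your poorest ears have measurable peaks, and fit count = b0 + b1 × amplitude at matching frequencies. Although 80 seems safer against outer hair cell decline, 60 usually predicts broad age-related loss better than either 80 or the slope, rivaling the best envelope following response. Evidence across strains is lacking, so confirm the choice on held-out mice.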